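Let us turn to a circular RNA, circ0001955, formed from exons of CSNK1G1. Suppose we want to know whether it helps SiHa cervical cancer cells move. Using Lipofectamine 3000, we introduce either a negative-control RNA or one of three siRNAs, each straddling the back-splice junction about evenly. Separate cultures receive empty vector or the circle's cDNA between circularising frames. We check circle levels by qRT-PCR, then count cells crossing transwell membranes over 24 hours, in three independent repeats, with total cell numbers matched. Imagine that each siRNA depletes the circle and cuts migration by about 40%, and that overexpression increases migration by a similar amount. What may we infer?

If this conclusion turned out wrong despite good circle measurements, I'd first suspect linear CSNK1G1, since it shares the exons and a circle-specific PCR wouldn't see it change. Could the siRNAs be cutting it? Each straddles the junction about evenly, so the linear message offers only about ten contiguous matching bases at either site. That is well short of the pairing needed for efficient cleavage. A lopsided design would worry me, but these are unlikely to cause enough linear knockdown to cut migration by 40%. The overexpression construct also supplies the circle's exons independently of the host gene, so it has no obvious way to raise the full-length message. For the host to explain everything, both manipulations would have to shift it substantially, in opposite directions.

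Next I'd consider unrelated effects of the reagents. Junction siRNAs necessarily overlap, so they aren't wholly independent, although shifting them by a few bases changes their seeds. Circularising vectors can also make linear by-products. But I'd need three siRNAs all to reduce migration accidentally, and an unrelated vector artefact to increase it by a similar amount. That is much less likely than the circle being responsible.

Finally, could I simply be counting more or fewer cells? With numbers matched and only 24 hours of migration, growth or survival would have to differ greatly to produce the whole effect. A modest difference would alter its size without removing it.

I'd infer that circ0001955 promotes SiHa cell migration in the transwell assay, with loss and gain of function supporting each other. Measuring linear CSNK1G1 in the existing RNA would be an easy confirmation, and I'd expect little change. The result doesn't identify a mechanism, such as microRNA sponging, or establish a role in invasion or metastasis.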